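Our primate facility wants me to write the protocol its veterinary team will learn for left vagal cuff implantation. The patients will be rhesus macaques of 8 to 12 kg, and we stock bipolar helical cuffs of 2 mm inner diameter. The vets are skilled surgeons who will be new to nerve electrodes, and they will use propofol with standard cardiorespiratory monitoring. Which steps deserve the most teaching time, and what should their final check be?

Most of my teaching will go to identifying the sympathetic trunk. A newcomer will naturally cuff the obvious cord, yet in these monkeys the trunk usually hugs the left vagus and occasionally shares its sheath, so both can end up stimulated.

I'll have trainees release about 3 cm of vagus and show me the trunk along its full extent. Wherever they can't, they should suspect merging. Distinct nerves get standard microdissection with the epineurium preserved. Only merged ones get a delicate sheath opening, which puts fiber bundles at risk. They must then show me the trunk outside each coil, because reassuring monitors don't demonstrate that.

My test page will specify spontaneous breathing under propofol and 30-second biphasic trains at 30 Hz, 100 µs per phase, separated by at least 30 seconds. Current goes up within 0.2–2 mA until breathing slows. They should expect about half the usual rate from around 1 mA, with a nearly unchanged pulse.

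I'll explain that enclosed sympathetic tissue seems capable of raising heart rate, though support is slight. The closing instruction will read: "If heart rate rises, inspect, reseat and retest."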